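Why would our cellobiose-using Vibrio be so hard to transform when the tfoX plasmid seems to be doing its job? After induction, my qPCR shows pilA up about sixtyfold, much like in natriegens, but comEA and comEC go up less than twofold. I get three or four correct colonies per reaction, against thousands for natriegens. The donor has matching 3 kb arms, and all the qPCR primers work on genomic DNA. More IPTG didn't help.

My best bet is too little QstR, the second competence regulator. In the V. cholerae model, TfoX induces pilA, but comEA and comEC also need QstR, which requires both TfoX and the quorum sensing regulator HapR (LuxR). Your cells probably make pili but import little DNA, which more IPTG wouldn't fix.

Clone qstR behind tfoX in the same inducible operon and compare with tfoX alone. The gain can be large but depends on the strain, so check whether comEA, comEC and transformation frequency rise together.

Not every Vibrio needs HapR for competence, so to locate the fault, run qPCR for hapR and qstR on your existing cDNA, and sequence both genes with their promoters.

- If hapR is low but intact, the cells may lack enough quorum signal. Induce a denser culture or add cell-free spent medium. If neither helps, LuxO may be locked on. Deleting luxO can restore hapR expression, but recheck growth on cellobiose.
- If hapR is disrupted, supply a working copy by conjugation. A broken gene can still give normal transcript levels.
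- If hapR looks fine but qstR is low or disrupted, the new plasmid should cover it.

HapR also represses the nuclease gene dns, so if expression recovers but transformation stays poor, delete dns. Your few correct colonies should be enough to get that knockout.

If you only need a marked edit or two, scale up and plate everything, or use a conjugated suicide vector.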